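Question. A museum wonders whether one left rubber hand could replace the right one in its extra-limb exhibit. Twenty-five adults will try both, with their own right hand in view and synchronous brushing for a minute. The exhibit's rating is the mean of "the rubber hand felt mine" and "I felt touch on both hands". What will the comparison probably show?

Model answer. One figure is standing for two sensations, and such figures underreport changes that affect only one component. Likewise, a single growth rate can make an additive look harmless to bacteria whose later metabolism is badly disturbed.

Here the sensitive component is ownership. Double touch appears, on limited evidence, to persist about as strongly with a wrong-sided hand. The mean should therefore dip only slightly and may miss significance, encouraging the museum to accept a replacement that feels less like the visitor's own.

The effect of side should be judged from the ownership statement alone. Calculate each visitor's right-minus-left difference and run a paired t-test. List touch separately, and do not read high touch ratings as evidence of ownership.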